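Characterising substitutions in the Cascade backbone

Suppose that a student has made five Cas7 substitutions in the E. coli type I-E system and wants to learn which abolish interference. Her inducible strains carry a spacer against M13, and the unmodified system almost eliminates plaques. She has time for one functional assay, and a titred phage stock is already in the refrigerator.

She should measure plasmid transformation. Although the parent's effect on phage is larger, weakened complexes may leave plaque counts unchanged, presumably because repeated infection cycles overwhelm partial defence. A colony instead depends on plasmid establishment in one cell.

She induces expression, prepares at least three competent batches per strain, and introduces an empty vector, a protospacer plasmid and a seed-mismatched escape version into separate aliquots. Activity is log10(empty-vector efficiency/target efficiency), minus the same quantity for spacerless cells. A value reproducibly above zero indicates residual interference, provided that the escape version transforms normally.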